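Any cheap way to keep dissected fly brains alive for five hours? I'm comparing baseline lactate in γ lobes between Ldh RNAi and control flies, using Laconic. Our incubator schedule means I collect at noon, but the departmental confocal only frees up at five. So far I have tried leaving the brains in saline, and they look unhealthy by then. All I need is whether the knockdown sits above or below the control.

You can fix them at noon. Ailing brains drift metabolically, whereas brief cold fixation can preserve relative Laconic differences. Dissect in PBS with equally short delays, fix everything for 40 minutes in ice-cold 4% paraformaldehyde, rinse, and mount in the same medium. At five, measure one background-corrected γ lobe YFP/CFP ratio per brain. Expect knockdown to raise it, meaning less lactate. This hasn't been widely validated, so include brains bathed in 40 mM lactate or PBS before fixing. Unless lactate lowers their ratio, don't trust a negative result.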